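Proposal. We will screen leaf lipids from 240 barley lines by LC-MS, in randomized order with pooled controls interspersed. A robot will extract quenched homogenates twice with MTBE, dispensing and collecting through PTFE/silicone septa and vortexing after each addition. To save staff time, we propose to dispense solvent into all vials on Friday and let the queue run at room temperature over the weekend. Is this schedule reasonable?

Review. Instrument drift is the obvious objection, but randomization and pooled controls address it. My concern is that perforated seals will be rinsed with extractant. Once a chemically resistant surface is breached, its support can leach into the liquid.

In plasma work, repeated piercing splits the PTFE and MTBE strips polysiloxanes from the silicone. Barley extracts would probably suffer likewise, and suppressed signals could hide differences between lines.

Correcting this changes the timetable. Use backing-free PTFE discs, which should reduce those peaks roughly a hundredfold or more, with a conical side-port needle, as blunt ones can core them. The discs perform well but stay open once pierced, so replace the weekend queue with small batches held near 4°C and extracted promptly. Compare fully processed blanks under both closures to verify the reduction, and set the batch size by weighing pierced vials across the longest intended wait.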